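In heavily contaminated soil, diffusive gradients in thin films (DGT) samplers read about three to ten times more Pb with TK100 resin than with Chelex. The resupply ratio R is near 0.2 with Chelex, suggesting limited resupply, but about 0.7 or even above 1 with TK100, suggesting stronger resupply. Chelex is the best first choice for Pb resupply, although not proven to give the true value.

The gap likely arises because TK100 exchanges protons for cations, acidifying adjacent soil and releasing sorbed Pb. However, this is not a like-for-like comparison: the methods also differ in elution and recovery correction, and the threefold figure comes from separate runs. A method or run offset could explain a threefold gap, but mobilization best explains R above 1.

Anyone interpreting TK100 Pb as resupply, or blaming a gap on TK100, should first deploy both samplers in a stirred, pH-buffered Pb standard and correct any calibration error. Then pair them in your soil and measure pH at each face: a gap with acidification at TK100 favours Chelex, a gap without it leaves the cause open, and agreement permits either resin.

To estimate resupply, follow these steps.

1. Rewet sieved soil to 100% water holding capacity, incubate for 24 hours, then deploy triplicate samplers for 24 hours, all at 24 °C.
2. Elute Chelex in 10 mL of 1 M HNO3 for 24 hours. Elute TK100 successively in 10 mL each of 0.01 M (1 hour), 2 M (24 hours) and 6 M HCl (24 hours), measuring Pb in the third fraction.
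3. Calculate bound mass as m = ce(Vlayer + Veluate)/fe, where ce is eluate concentration, V is volume and fe is recovery (Chelex 0.95, TK100 third fraction 0.56).
4. Calculate cDGT = mΔg/(DAt), using diffusion layer thickness Δg, diffusion coefficient D, window area A and time t.
5. Divide cDGT by the soil solution concentration to get R. Barring measurement error, R above 1 signals mobilization, but lower values do not exclude it.

The gap holds for day-long laboratory deployments, even in calcareous soil. Weak buffering may enlarge it, so avoid a fixed correction. Check before relying on TK100 Pb concentrations in field soils, moderately contaminated soils or waters. Uncontaminated soil may yield too little Pb to quantify.

In heavily contaminated soil, both resins match crop Pb isotope ratios, but check this where Pb sources are mixed. For Sr, use TK100, because Chelex reads roughly 5–30 times lower. TK100 matches plant Sr isotope ratios after column purification, but does not predict plant Sr concentrations.

By default, start with Chelex for Pb resupply, and use TK100 for Sr and combined Sr and Pb isotope work.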